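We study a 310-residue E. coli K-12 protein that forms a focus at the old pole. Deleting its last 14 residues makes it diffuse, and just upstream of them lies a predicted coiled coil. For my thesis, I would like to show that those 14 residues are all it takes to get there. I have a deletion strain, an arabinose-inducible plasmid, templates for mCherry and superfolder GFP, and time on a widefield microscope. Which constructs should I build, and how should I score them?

Most people would put the 14 residues on mCherry, see foci and declare success once the free tag and a point mutant proved diffuse. However, mCherry seems to stick weakly to itself in bacteria and could stand in for your missing coiled coil. Those controls remove the working sequence, so they never reveal whether it needs the tag's help.

Build your experiment around tags that differ in their tendency to pair.

1. Sequence your GFP template. Original superfolder GFP has valine at 206, which you should change to lysine or arginine. The peptide on this monomeric tag is your decisive construct.
2. Prepare two dimerizing counterparts, one with alanine at 206 and the other with tyrosine in place of asparagine 149. Use the same linker and tagged end throughout. Having two guards against an effect peculiar to either substitution.
3. Express all three tags unfused, and confirm that the full-length protein finds the pole with the monomeric tag.
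4. Adjust arabinose until a blot shows intact fusions at similar levels, since higher concentration favors weak association.
5. For each strain, examine about 100 fluorescent cells in each of three cultures and report the fraction with foci.

Should the monomeric fusion localize, write that the peptide needs no added dimerizer, allowing that it may self-associate. Should only the dimerizing fusions localize, with the unfused tags diffuse, write that it is sufficient when dimerized, then test whether a leucine zipper rescues the monomeric version. If you also try mCherry and nothing else works, report a tag-dependent result of unknown cause.

This precaution rests on limited evidence, and a peptide that binds tightly may work on every tag. In your thesis, avoid treating artificial rescue as proof that the native protein is a dimer, and test activity separately, because a correctly placed fragment may be only partly functional.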